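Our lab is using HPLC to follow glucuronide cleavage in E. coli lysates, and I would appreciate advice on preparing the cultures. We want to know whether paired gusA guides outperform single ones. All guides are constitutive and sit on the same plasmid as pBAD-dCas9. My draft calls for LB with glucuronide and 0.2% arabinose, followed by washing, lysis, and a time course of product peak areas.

Grow the cultures with glucuronide and rely on pBAD's background expression, which can deliver knockdown near 100-fold. Adding 0.2% arabinose lowers GusA before you ever lyse the cells. Singles and pairs could then yield similarly tiny peaks, which a sugar-matched reference cannot fix.

Because leakiness varies, first confirm that glucuronide raises a guide-free strain's activity around a hundredfold and that a strong guide largely reverses this. Then compare linear product formation rates per OD600. Consider minimal arabinose only if every construct represses poorly, and only at concentrations that leave guide-free activity unchanged.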